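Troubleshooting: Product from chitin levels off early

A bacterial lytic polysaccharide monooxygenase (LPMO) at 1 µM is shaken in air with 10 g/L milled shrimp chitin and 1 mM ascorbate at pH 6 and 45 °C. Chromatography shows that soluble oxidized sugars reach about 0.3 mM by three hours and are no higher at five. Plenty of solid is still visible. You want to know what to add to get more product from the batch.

Try the original dose of fresh, copper-loaded LPMO by itself before adding any ascorbate. Although hours of warm aeration suggest that the reductant is gone, the enzyme can fail first, probably by oxidizing itself. A second ascorbate dose can then reduce the yield, most likely because surplus hydrogen peroxide injures the replacement enzyme.

Divide some suspension among five tubes. Leave one untouched, and give the others enzyme, ascorbate, both, or chitin with ascorbate, all at their starting doses. Incubate for about 20 hours, filter, and run your usual product assay. Correct for dilution and subtract the untouched tube's value.

If enzyme by itself revives production while the tubes without new enzyme stay flat, the fault was inactivation, and usable reductant and chitin remain. Give the batch ascorbate only if the combination outperforms enzyme by itself. Check again at each later stall, since the reductant will eventually be spent.

This advice rests on limited experience with cellulose-active enzymes, so let these tubes decide whether it holds for chitin.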